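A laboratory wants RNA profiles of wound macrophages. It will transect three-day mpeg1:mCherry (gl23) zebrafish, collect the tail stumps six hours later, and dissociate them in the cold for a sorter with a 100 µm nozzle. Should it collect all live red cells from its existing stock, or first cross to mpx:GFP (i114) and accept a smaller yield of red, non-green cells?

The first option admits cells to the tube on one credential. Markers are often shared with lineages overlooked during validation, whose properties then pass for those of the target. In stool from short bowel patients, genes taken to signify a bile acid pathway overstate its presence, probably because other bacteria carry similar ones.

Here the other carriers are neutrophils. Under the microscope, about 14% of labelled cells at these wounds are neutrophils expressing both reporters, although colour-swapped lines give only about 2%. A red gate would probably collect them, making neutrophil transcripts look like a macrophage response. Their share after dissociation needs measuring.

Choose the cross, because red alone overcounts macrophages. Set gates with single-transgenic siblings, and collect red-only and double-positive cells separately. Since a conventional sorter cannot tell green cytoplasm from a green meal, examine some double-positives microscopically. Those with green inclusions are macrophages lost from the sample, while those evenly filled with both colours should be classed as neutrophils.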